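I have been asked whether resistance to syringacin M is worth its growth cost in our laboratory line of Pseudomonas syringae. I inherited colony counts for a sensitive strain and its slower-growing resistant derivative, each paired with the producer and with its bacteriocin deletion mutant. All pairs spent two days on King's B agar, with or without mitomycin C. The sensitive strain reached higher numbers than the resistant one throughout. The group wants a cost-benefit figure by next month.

Before I put a value on resistance, I need to know whether there was anything to resist. Syringacin M has no known dedicated lysis gene. Mitomycin C raises transcription, but the protein probably stays inside the cells, so these plates may show the cost of resistance with none of its benefit. Drying an established mixture frees the protein, and suppression emerges as survivors regrow. I need that cycle in the experiment.

1. I will wash overnight cultures, adjust them to OD600 0.01, and remake all four pairs at 1:1.
2. I will spot 5 µL onto 6 mm filter discs on King's B overlaid with 0.5% agar containing 1 mM CaCl₂, then incubate for 16 hours at 28°C.
3. I will dry the discs for 4 hours at room temperature in an open, empty dish, sealed in a box with saturated MgCl₂ (about 33% relative humidity). Every pair also gets undried controls.
4. I will move the discs, unrinsed, to fresh calcium overlay plates at 28°C until 48 hours after spotting.
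5. I will count both partners selectively, also sacrificing spare discs just before and after drying.

For each target, suppression is log10(target CFU with mutant / target CFU with producer). The sensitive strain's value minus the resistant strain's estimates the benefit, and their growth beside the mutant gives the cost. Simply comparing dried with undried discs would confuse bacteriocin killing with death from water loss.

I expect producer counts to drop about 100-fold, and will adjust drying time if they are far off. Producer and mutant must also rebound equally. If the sensitive strain escapes suppression, I will immunoblot cell-free washes of dried and undried discs for tagged bacteriocin.

Support for this approach comes from one strain pair, so my figure will show moist and dried conditions separately and claim nothing beyond our strains.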